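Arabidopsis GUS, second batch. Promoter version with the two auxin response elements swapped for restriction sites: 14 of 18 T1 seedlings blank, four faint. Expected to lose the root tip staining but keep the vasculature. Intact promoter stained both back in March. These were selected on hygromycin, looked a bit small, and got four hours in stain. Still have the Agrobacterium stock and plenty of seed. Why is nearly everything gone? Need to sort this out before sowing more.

My best bet is weak staining in stressed seedlings, on top of a weakened promoter. Hygromycin stunts roots, T1 insertions vary widely, and four hours can miss low expression. Restain the blanks overnight at 37°C if they haven't been through ethanol, or use spare seedlings, with the March line alongside. Use fresh 1 to 2 mM X-Gluc with 0.1% Triton and vacuum infiltration.

- If the March line is also weak, suspect the stain and remake it.
- If vascular staining appears, expression is simply low. Give future seedlings a week off hygromycin before staining.
- If the blanks lack GUS by PCR, they are probably escapes. Keep only seedlings with long roots and true leaves.
- If confirmed transformants stay blank, sequence the promoter and GUS junction from your Agrobacterium stock, and retransform if they are wrong.

If the construct is right and the control stains, the loss is probably real. Auxin signalling is active in vasculature too, so these elements could drive both patterns. Point mutations in each element separately would test that and exclude an effect of the restriction sites.

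For the next sowing, grow about ten independent T1s to seed and stain their T2s without selection, beside the intact promoter.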